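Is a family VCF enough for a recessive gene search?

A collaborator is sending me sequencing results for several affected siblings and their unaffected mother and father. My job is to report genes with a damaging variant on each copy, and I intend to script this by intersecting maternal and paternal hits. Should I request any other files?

Get the alignments too, and change the script. Your intersection loses the answer if the caller overlooks either parent's allele. Instead, gather genes genome-wide with two or more rare heterozygous coding or splice-region changes present in every affected child. Let parental genotypes order and phase that list afterward. When the children share a change that neither parent was called for, look at the parental reads before ruling it out. Around repetitive sequence especially, even a confident reference genotype can conceal a carrier. Validate surviving pairs throughout the family with Sanger sequencing.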